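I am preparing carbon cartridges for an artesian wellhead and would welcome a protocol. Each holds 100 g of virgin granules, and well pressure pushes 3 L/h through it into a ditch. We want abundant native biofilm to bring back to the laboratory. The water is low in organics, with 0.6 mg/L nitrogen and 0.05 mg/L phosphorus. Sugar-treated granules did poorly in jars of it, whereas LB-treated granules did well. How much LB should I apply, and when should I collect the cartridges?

Dilute water can deliver a large mass of nutrients if enough of it passes. Your jars soon ran short of minerals, which LB could replace and sugar could not. At the wellhead I would use sucrose, because it remains adsorbed while the water brings the rest, and it can grow several times more biofilm.

Start with the budget, which matters most. Supply per gram is concentration × flow × time ÷ dry mass. In 192 hours, a cartridge passes 576 L, giving about 3.5 mg nitrogen and 0.29 mg phosphorus per gram. A 10 mg carbon preload requires about 1.2 mg and 0.26 mg, assuming molar C:N:P of 100:10:1 and complete consumption. That estimate is probably generous, so you have enough. If the well slows greatly, restore the flow or try both substrates in small flowing cartridges.

Next, shake each 100 g portion in 5 L of sterile 0.48 g/L sucrose for 24 hours at room temperature. Do not substitute glucose, of which about half can wash off, or acetate, which binds poorly. Measure dissolved organic carbon before and after. The drop multiplied by volume and divided by dry mass should approach 10 mg per gram.

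Rinse briefly, fill the cartridges and connect them, together with one containing untreated granules. The well water will inoculate them. Keep it running straight to the ditch, since recirculating could undo the advantage.

Collect at about day eight. Sonicate granules from treated and untreated cartridges in exactly the same way, because a single round may release under half the cells. Count by flow cytometry and report per dry gram.

The timing and ranking have little testing across waters, so check with spare cartridges collected earlier and later, and one loaded with LB. Expect a young community of low diversity. After about two months, it will probably resemble the control.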